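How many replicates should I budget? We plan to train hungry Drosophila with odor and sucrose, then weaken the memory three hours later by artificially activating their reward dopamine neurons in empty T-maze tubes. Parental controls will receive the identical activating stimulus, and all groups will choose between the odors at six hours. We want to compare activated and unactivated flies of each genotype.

**Best answer:** The stimulus might disturb behavior by itself, but your parental controls cover that.

Before counting runs, I'd look at where the treatment happens. An experience can alter a memory in one setting and do nothing in another, and replication cannot recover an effect that was never induced. Sugar re-exposure behaves this way, for unknown reasons. It weakens sucrose memory in housing-type agar vials without added odor, but not detectably in maze tubes.

That restriction, however, concerns flies encountering actual sugar. Your tubes contain none, and memory loss from activating reward dopamine neurons doesn't share the requirement.

So stay in the maze and budget at least ten replicates per condition. Each averages two reciprocally trained sets, making twenty sets for every combination of genotype and treatment. You need no extra groups treated in vials.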